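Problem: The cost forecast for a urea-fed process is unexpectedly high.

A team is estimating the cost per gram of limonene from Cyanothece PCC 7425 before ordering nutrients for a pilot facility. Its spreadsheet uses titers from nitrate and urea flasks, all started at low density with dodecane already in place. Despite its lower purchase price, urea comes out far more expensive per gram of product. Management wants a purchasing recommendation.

Those titers reflect both nutrition and solvent exposure. Dodecane scarcely troubles this strain on nitrate but sets back young, dilute urea cultures, which can inflate urea's apparent cost. Before ordering, rerun both media at equal nitrogen in triplicate, adding solvent initially, after 72 hours or never. Judge inhibition against each medium's solvent-free growth. Then divide cost per liter by each medium's best recovered grams per liter. Use measured values, because the gain from waiting is poorly established. Nitrate may still win, as urea reaches only about half its yield at best.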